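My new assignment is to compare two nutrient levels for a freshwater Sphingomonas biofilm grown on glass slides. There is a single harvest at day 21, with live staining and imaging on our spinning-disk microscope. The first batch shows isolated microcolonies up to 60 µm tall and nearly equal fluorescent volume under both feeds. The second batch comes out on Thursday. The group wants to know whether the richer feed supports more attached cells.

I must split Thursday's slides so that every image has a matching cell count. One half goes under the microscope, and I will sonicate and scrape the other for flow cytometry, expressing counts per area. I will also reslice the largest microcolonies in XZ and YZ, because projections conceal unlit interiors. A spinning disk cannot record unstained cells, so colonies labelled only at their surfaces could give similar volumes despite very different populations. If I find shells and the counts differ, the counts decide which feed supports more cells.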